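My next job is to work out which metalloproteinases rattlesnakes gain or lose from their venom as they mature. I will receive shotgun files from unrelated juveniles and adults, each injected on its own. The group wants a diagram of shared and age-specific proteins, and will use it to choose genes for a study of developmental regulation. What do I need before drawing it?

I need believable absences. A snake can yield a metalloproteinase's unique peptides without having its gene, so accepting two could inflate my shared category.

I'll compare counts peptide for peptide, alongside coverage of unshared sequence seen anywhere in the set. Broken coverage at trace level means probably absent, though possibly just barely expressed. Had these been mixed tandem mass tag batches, I'd need intensities against in-batch negatives and outside confirmation instead. Since unrelated animals may differ in gene content, I'll request DNA checks before nominating anything as age-regulated.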